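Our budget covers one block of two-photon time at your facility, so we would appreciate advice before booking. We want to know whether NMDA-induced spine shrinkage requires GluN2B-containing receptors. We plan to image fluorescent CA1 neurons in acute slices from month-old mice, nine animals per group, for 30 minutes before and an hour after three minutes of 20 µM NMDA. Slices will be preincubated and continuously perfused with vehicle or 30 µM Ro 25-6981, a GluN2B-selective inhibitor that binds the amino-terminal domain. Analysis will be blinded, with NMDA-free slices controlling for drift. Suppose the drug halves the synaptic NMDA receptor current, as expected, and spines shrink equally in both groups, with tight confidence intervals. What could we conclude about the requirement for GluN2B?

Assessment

Halving the synaptic current would show that Ro 25-6981 reaches its target and reduces ion flow. To infer that GluN2B is dispensable, you would also need the drug to stop whatever the receptor does to shrink spines. Ro 25-6981 reduces channel opening allosterically while leaving agonist binding and the cytoplasmic tail in place. NMDA receptors can drive spine shrinkage through agonist-induced conformational signalling without ion flux, so GluN2B could be essential and still deliver its signal with the drug bound.

Even if shrinkage depends on current, the block is incomplete. Many CA1 receptors at this age contain both GluN2A and GluN2B, and these are only partly inhibited. This drug class also raises agonist affinity and inhibits less effectively at low agonist concentrations. Your synaptic measurement involves a brief pulse of roughly millimolar glutamate, so it cannot tell you how much block occurs during three minutes of subsaturating NMDA, which also reaches extrasynaptic receptors. The remaining signal could still exceed the threshold for full shrinkage.

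At 30 µM, selectivity is questionable too, but some inhibition of GluN2A would mainly complicate a result in which shrinkage was prevented. It does little to explain equal shrinkage. Nor am I worried about noise or drift, given your blinding, NMDA-free slices and tight intervals, though that precision applies only to the effect of the drug.

You could therefore conclude that shrinkage is insensitive to Ro 25-6981 under conditions that halve synaptic NMDA receptor current, while the requirement for GluN2B would remain open. I am confident of that limit, although unsure whether signalling without ion flux dominates in your protocol. Because you risk spending your only block on an ambiguous negative, I would book it for sparse postnatal deletion of GluN2B in CA1 neurons, compared with control cells, after confirming that their currents have lost Ro sensitivity. Normal shrinkage in neurons lacking the subunit would be good evidence that it is not required.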